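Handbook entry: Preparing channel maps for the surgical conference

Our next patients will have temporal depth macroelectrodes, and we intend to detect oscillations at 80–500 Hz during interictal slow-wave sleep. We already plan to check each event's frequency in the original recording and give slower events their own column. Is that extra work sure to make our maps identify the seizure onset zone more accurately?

No, better localization is unproven. The work matters for labeling, because around a fifth of these detections, pooled across patients, peak under 80 Hz despite steep filtering and spike rejection.

1. Search unfiltered spectra over 60–500 Hz after handling mains interference, since an 80 Hz floor conceals lower peaks.

2. Confirm slower events through regular raw cycles and a baseline-corrected low peak without a distinct faster one, because a ripple might coexist.

3. Try the separate gamma column for band-specific rates, where labels matter.

4. Keep all accepted events pooled for the conference's localization map.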